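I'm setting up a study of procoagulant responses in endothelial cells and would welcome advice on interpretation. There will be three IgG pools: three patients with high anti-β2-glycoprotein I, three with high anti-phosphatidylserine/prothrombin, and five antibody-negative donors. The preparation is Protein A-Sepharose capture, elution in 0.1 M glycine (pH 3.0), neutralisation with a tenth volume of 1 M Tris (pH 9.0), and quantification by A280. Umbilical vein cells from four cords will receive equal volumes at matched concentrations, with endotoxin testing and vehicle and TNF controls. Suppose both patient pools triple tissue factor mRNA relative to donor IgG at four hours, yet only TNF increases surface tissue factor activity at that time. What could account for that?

Let's follow a cell from the moment we add IgG. It starts with almost no tissue factor message. TNF typically raises that by tens of times or more within an hour or two, so by four hours plenty of protein has reached the surface. Patient IgG gives us three times almost nothing. The cell must still translate that message, export the protein and activate it, while its tissue factor pathway inhibitor and scarce outer phosphatidylserine hold activity down.

Could the acid elution have changed what the cell sees? Low pH can aggregate IgG or make it polyreactive, but most IgG tolerates a few minutes at pH 3.0. Donor IgG gets the same treatment, and both patient pools still outperform it. Damage would have to be extensive and selective to explain our pattern, which is unlikely with prompt neutralisation. The cell also meets the same glycine and Tris in each IgG well, and the vehicle control covers that.

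Now we wash the cell and add clotting factors. Could antibody still bound through β2-glycoprotein I or prothrombin compete for phospholipid and mask activity? It could matter in a clotting readout, but in a washed-cell assay with purified factors VIIa and X, it would have to cancel the whole increase for both pools. We can check by adding patient IgG to TNF-treated cells shortly before washing.

Our likeliest reading is therefore a real but weak transcriptional response that has produced too little active surface protein to detect at four hours. We should compare its size with the TNF response, follow mRNA from one hour, and measure protein and antibody-blockable factor Xa generation at roughly 4, 8 and 24 hours. A later rise would mean delay, while extra protein with activity revealed only by ionophore or lysis would mean encrypted or intracellular tissue factor. For now, we can claim mRNA induction, but not a procoagulant phenotype.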